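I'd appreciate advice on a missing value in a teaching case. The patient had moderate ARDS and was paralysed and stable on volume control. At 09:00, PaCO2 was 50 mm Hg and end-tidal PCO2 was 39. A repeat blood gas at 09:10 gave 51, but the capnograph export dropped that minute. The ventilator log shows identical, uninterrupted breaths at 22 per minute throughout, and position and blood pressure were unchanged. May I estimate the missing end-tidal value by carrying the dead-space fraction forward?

Yes, that calculation suits these data.

Carrying the fraction forward goes wrong when the breath you are predicting follows a long pause. After a 10-second end-inspiratory hold and a 4-second expiration, gas has had time to mix and slow lung units to empty. Exhaled PCO2 then averages 1–2 mm Hg above arterial, even in non-severe ARDS, and a fixed dilution model predicts far too low a value.

Your log shows the same uninterrupted breathing pattern at both times. With circulation and position also steady, the earlier relationship should still apply ten minutes later, so proceed as you intended.

1. Calculate the baseline fraction as (PaCO2 − end-tidal PCO2) / PaCO2. Here, (50 − 39) / 50 gives 0.22.
2. Apply it to the second blood gas. Multiplying 51 by 0.78 gives about 40 mm Hg.
3. Enter 40 and label it as an estimate, since both instruments have some measurement noise.

The case should therefore show a gap of about 11 mm Hg at both times, which is typical of ordinary breaths in ARDS.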